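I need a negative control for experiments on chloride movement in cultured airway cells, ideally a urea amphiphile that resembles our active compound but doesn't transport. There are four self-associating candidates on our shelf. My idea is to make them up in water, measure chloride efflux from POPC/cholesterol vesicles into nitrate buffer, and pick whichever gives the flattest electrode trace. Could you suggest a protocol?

Make each candidate show its inactivity from DMSO as well. In POPC vesicles, leucine and phenylalanine urea-carboxylates reportedly look silent from plain water, although they do transport from DMSO. If one of yours behaves likewise, you could choose a transporter as your control.

First see how much solvent matters in your membranes, as there is no consistent result across labs. Prepare your active compound at 5 mM in DMSO, water and 95:5 water/ethanol, and check that it dissolves. Run each three times on the same vesicle batch, at a dose that responds clearly from DMSO, subtracting the corresponding solvent blanks.

Next, test all four candidates from 5 mM DMSO stocks at 10 mol% relative to lipid. Follow with larger volumes and matching blanks, since weak transport is easy to miss. A negative is quite possible: a glycine urea-carboxylate stays inactive from DMSO at 10 mol% in POPC.

Note the solvent and concentration of every stock. Choose the closest analogue that remains at blank level both from DMSO and from the vehicle your cells will receive.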